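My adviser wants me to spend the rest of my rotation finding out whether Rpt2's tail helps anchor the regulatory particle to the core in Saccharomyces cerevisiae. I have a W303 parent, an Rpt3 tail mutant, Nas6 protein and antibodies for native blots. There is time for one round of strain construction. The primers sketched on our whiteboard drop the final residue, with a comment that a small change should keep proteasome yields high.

What would I learn if that strain looked normal? Very little, because Rpt2 lacking one residue shows no detectable dissociation with Nas6, although the same edit works for Rpt3 and Rpt5. I need to take out the entire three-residue HbYX motif. Yield is no reason to hold back, since those cells live and make enough 26S for blots.

Once the new allele is sequenced, I'll extract it alongside W303 and the Rpt3 mutant in 1 mM ATP plus 5 mM magnesium chloride. Each extract gets 0, 0.1 and 1 µM Nas6, with room to reach 10 µM. I'll probe for both particles and ask whether doubly capped proteasomes give way to free regulatory particle relative to the untreated lane. A sample pretreated with ATPγS should be protected.

Rpt3 will probably give the more striking change, so I mustn't dismiss a subtler one. The evidence on Rpt2 is qualitative, and I'll back up my gels by overexpressing Nas6 and checking growth at high temperature. First, I'm redrawing those primers.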